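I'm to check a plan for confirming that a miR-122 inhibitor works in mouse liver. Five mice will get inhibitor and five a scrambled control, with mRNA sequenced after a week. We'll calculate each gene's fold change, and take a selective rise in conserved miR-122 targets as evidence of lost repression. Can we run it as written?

Reading a high signal as a missing repressor makes me pause, because unlike things can differ for reasons of their own. Within one profile, raised target sets don't indicate scarcer miRNAs than unshifted sets do. Repression has probably run out in both, and the raised genes' long, GC-poor 3′UTRs may matter.

That trouble requires comparing some genes with other genes for their expression level. Our fold changes compare each gene with itself in control animals, so its usual standing cancels. And miR-122 is abundant in liver, with plenty of repression to lose.

I'll approve the plan, and read a rise in its targets, beyond that of other families' targets, as relief from repression.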